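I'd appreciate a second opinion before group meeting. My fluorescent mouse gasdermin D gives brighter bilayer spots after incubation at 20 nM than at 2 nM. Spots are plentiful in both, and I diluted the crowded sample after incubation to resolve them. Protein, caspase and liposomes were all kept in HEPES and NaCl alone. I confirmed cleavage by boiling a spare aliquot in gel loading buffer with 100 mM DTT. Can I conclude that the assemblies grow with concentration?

Yes, that reading is sound. Reductants can deplete membrane-bound spots when they are present during a nanomolar gasdermin D incubation, though experience differs among labs. Your DTT touched only the gel aliquot, so it cannot have affected the imaged protein. Keep your buffer and analyze as usual. Check binding by tabulating dilution-corrected spots per area, then fit Gaussians at whole multiples of monomer brightness and correct for nonfluorescent tags. Expect mostly dimers and trimers at 2 nM, with larger assemblies at 20 nM.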